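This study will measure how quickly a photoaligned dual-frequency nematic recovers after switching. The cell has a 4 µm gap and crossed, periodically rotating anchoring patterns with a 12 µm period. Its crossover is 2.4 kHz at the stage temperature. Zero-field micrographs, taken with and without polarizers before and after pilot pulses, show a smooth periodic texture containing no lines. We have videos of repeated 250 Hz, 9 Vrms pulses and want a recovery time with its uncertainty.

The analysis will treat each low-frequency pulse as an adequate preparation of the upright state.

That assumption would be unsafe if the cell began with a metastable disclination grid. Such a grid can partly return after bulk realignment, and should first be disrupted by sweeping down through the crossover. Here, the images show no lines before or after pulsing, including those taken without polarizers, where fine lines are less easily hidden. There is no network to erase, so the recordings can be analyzed directly.

We will average intensity over a fixed region spanning several pattern periods and set time zero at switch-off. Each trace will be normalized as R(t) = [I(t) − I(rest)] / [I(on) − I(rest)]. Recovery time will be the time after which the magnitude of R stays below 0.1, which allows for intensity oscillations as retardation changes.

We will report the mean and standard deviation across pulses, and plot recovery time against pulse number to check for drift. This spread describes repeatability within one cell.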